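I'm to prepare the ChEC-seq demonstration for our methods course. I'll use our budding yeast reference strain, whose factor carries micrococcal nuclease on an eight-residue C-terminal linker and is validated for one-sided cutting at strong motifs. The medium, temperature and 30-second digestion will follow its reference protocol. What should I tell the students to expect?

We'll be inferring binding from cleavage, and an added requirement like that can conceal real activity. I think of the actin-like protein that assembles without a light-scattering signal, probably because its filaments must also form bundles. Could eight residues hide our factor? They can abolish cutting, probably where the tagged end sits too far from DNA.

But that depends on the protein, and some cut well on a short linker. This very fusion is known to, under these very conditions, so its reach is sufficient. The 33-residue default for untried proteins gives me no reason to rebuild it.

I'll run the protocol unchanged, and tell them to expect enrichment at known sites, mainly on one flank once motifs are aligned by strand.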